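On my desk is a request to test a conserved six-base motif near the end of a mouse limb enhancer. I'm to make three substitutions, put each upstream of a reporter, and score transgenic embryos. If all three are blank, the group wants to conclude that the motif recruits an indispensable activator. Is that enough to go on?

Not yet. The Shh limb enhancer can fail with a site substituted yet drive a reporter with that region chopped off. My money's on the mangled bit jamming everything else.

I need that comparison in our embryos. If only substitutions fail, I'll invert the region, mutated and unmutated. Before writing off an activator, especially without rescue, I'll try mutating neighbors alone and with the motif, in case there's a repressor. Calling it dispensable at long range means editing the locus.

I'm adding two nested truncations beside the full-length control.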